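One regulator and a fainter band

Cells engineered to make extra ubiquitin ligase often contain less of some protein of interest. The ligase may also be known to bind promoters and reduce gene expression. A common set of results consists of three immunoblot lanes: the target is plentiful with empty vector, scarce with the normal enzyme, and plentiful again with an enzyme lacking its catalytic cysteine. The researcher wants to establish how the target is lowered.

This pattern can arise from either degradation or repression, because changing the cysteine can disable both. Separate them by location instead. Attach a nuclear export signal to the unmutated enzyme, confirm nuclear depletion, and measure target protein and mRNA against empty vector and equally expressed wild type. Recovery of both supports repression. Protein that stays low despite restored mRNA suggests cytoplasmic degradation. The approach has had little testing and fails for nuclear degradation, so check that the fusion is active and confirm with promoter and half-life assays.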